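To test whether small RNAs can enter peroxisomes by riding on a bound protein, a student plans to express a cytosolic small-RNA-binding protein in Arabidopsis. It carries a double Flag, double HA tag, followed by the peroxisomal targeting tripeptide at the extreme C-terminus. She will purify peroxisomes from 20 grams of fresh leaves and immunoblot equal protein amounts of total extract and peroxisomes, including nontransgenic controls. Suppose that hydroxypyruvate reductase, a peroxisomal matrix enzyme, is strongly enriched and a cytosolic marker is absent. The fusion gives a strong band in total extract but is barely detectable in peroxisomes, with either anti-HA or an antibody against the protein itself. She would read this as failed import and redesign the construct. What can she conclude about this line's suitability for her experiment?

Peroxisomes hold only a small share of leaf protein, so at equal loading a fusion that was efficiently imported and stable should look much stronger in the organelle lane than in total extract. A barely detectable band clearly argues against that outcome. It is less clear that it shows failed import.

A poor preparation is an unlikely explanation, given the enrichment of hydroxypyruvate reductase and the absence of the cytosolic marker. Loss or masking of the tag is also unlikely, because the antibody against the protein gives the same answer. The targeting tripeptide is correctly placed at the extreme C-terminus, although its accessibility is unknown.

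The blot, however, measures only the protein that remains in the organelle after isolation. Peroxisomes contain proteases, and a foreign protein could enter and then be degraded. With strong expression and limited import, a large cytosolic pool would supply the band in total extract while little accumulated inside. Both antibodies would lose their signal together, and a stable native enzyme would still be enriched. Selective leakage of a small soluble protein during purification could have a similar effect. None of the planned controls separates these possibilities from failure to enter.

This matters because her question concerns delivery of RNA. A short-lived carrier could bring in small RNAs that outlast it, and even modest import might deliver a detectable amount. Their survival is uncertain, but a redesign now could discard a working line, and changing the targeting signal would not cure degradation.

She can conclude that little fusion is recovered in peroxisomes, which leaves the line's suitability open. I would keep it and assay the purified organelles for small RNAs that the protein binds, alongside the nontransgenic controls. She should include RNase treatment with and without detergent to distinguish enclosed RNA from surface carryover. If protected RNA is enriched, a line expressing the fusion without the tripeptide would test whether delivery depends on targeting. Redesign should wait until the RNA assay shows no enrichment.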